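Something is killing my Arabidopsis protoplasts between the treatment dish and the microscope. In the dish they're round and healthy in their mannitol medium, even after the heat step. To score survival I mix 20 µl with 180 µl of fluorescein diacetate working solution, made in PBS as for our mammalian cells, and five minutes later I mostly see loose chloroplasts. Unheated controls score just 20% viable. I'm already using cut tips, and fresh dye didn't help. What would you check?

The PBS is the likely killer. Protoplast medium usually contains 0.4 to 0.6 M mannitol, whereas PBS is only about 300 mOsm. Your tenfold dilution makes the cells swell and burst, releasing the chloroplasts.

Make the working solution in the same mannitol medium as the dish. Dilute a 5 mg/ml FDA stock in acetone about 1:500, prepare it just before use because it hydrolyses, and read after five minutes.

To confirm, mix unheated protoplasts 1:10 with PBS or their own medium, both without dye, and watch in brightfield. Bursting only in PBS settles it. If both burst, suspect crushing under the coverslip and use spacers or a chamber at least 0.1 mm deep. If they burst only once dye is added, reduce the acetone. Evans blue at about 0.04% in mannitol medium is a good fallback and stains the dead cells.

Healthy controls should generally score above 80%. Count intact cells per volume as well as the fluorescent fraction, since burst cells vanish from the denominator, and repeat any heat comparisons scored in PBS.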